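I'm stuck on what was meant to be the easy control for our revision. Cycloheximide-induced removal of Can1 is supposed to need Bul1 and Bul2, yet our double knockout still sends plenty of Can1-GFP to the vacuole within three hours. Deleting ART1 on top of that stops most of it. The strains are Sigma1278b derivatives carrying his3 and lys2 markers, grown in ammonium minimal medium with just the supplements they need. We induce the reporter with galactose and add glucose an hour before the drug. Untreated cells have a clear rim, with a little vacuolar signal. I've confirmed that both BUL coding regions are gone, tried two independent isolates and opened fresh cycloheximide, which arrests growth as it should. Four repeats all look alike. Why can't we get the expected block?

My best bet is your supplements. Lysine and histidine are low-affinity Can1 substrates, and transport exposes Can1 to Art1, which ammonium and cycloheximide activate through TORC1. That would bypass Bul1/2 and explain your triple mutant.

To check, wash the double knockout into warm medium without either supplement as you add cycloheximide, which makes them unnecessary for growth. Add back lysine, histidine, both or neither, with wild type alongside. A block only without supplements would confirm it. For the revision, restore HIS3 and LYS2 and use unsupplemented medium. Keep ammonium as the nitrogen source. Proline might seem a way to quieten Art1, but there cycloheximide appears to remove Can1 without either Art1 or Bul1/2, which would hide your block.

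If uptake into the vacuole persists, add the art1 single mutant and report overlapping adaptors under your conditions, quantifying rim signal against time zero.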